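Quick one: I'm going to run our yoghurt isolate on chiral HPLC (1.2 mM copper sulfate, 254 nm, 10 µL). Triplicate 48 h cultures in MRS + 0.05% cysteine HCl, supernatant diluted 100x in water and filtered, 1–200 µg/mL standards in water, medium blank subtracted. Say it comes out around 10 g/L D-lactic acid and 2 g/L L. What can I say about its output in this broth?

I'll start with what reaches the column. After dilution, I have about 100 µg/mL D-lactate and 20 µg/mL L-lactate, both comfortably inside the standards.

Could broth change the response relative to standards in water? Blank subtraction wouldn't correct that, but I'm detecting a copper complex by UV absorbance, so there is no ionisation to suppress. Something would have to take up much of the copper or overlap a peak. Cysteine is only about 30 µM after dilution, and citrate roughly 0.1 mM, in a 10 µL injection against continuously supplied 1.2 mM copper. I'd expect a bias of a few percent at most, far too little to disturb a fivefold difference. The blank accounts for most medium peaks, and a spiked sample would confirm recovery if the exact L value matters.

I'd say the isolate produces about 12 g/L net lactic acid in 48 hours under these conditions, which is plausible from the usual 20 g/L glucose in MRS. It is predominantly a D producer, at about 83% D and 17% L, or 67% enantiomeric excess. That describes accumulation in this broth, and its output in milk would need measuring separately.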